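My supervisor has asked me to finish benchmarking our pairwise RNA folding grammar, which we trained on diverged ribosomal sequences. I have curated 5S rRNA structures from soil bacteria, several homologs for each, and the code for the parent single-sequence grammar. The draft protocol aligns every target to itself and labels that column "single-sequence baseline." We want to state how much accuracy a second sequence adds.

I can't trust that label. If our grammar learned that conservation means pairing, self-alignment will encourage surplus pairs. I'd expect level sensitivity but positive predictive value lower by maybe ten points, which would exaggerate the homolog's benefit. That size is poorly established, so I'll measure it.

I'll train the parent grammar on the same structures and run every target alone, self-paired, and with a 55–80% identical homolog. Scoring only the target, I'll report correct/reference and correct/predicted pairs separately. The parent grammar becomes the baseline, and self-alignment stays as a control.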